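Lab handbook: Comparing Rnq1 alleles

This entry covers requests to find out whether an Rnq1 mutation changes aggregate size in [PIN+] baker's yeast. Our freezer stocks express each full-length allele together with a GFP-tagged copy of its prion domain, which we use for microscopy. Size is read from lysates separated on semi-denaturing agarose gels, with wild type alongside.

Most people would first blot the existing stocks for GFP. Do this instead.

1. Compare fragment-free strains at matched protein levels, using Rnq1 antibody. A tagged prion domain can erase a size difference, even when single-copy, natively promoted and identically mutated.
2. If you need a tag, use full-length protein with the matching mutation. Run tagged and untagged pairs together, because the difference must keep its direction and approximate size.
3. Let the untagged pair decide. Masking is known for one Sup35 deletion and may not extend to Rnq1.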